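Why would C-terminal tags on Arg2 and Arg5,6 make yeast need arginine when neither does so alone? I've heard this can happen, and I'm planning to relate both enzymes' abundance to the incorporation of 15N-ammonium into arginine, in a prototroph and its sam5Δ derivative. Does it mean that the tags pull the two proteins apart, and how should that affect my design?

The requirement is real in at least one prototrophic background, but its cause hasn't been settled. The tags might jointly disturb an enzyme assembly. Or each tag or cassette might lower its enzyme's amount, processing or activity until the combined loss leaves too little arginine. Failure to grow cannot tell you that binding is lost.

Genotype matters as well. Without SAM5, this pair grows unsupplemented, while the Arg7 and Arg5,6 pair fails. Your comparison could therefore mistake a tag effect for a normal consequence of the deletion.

Should you need both tags in one cell, test two independent, verified isolates of each genotype against its untagged and two single-tagged strains. Spot washed cells, 3 μL per tenfold dilution from OD600 0.5, on minimal medium with and without 1 mM arginine. Both isolates must match the controls.

Your question allows separate strains, so measure each enzyme in its own single-tagged strain. Since good growth can conceal altered flux, measure 15N incorporation in every one of them beside its untagged parent.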